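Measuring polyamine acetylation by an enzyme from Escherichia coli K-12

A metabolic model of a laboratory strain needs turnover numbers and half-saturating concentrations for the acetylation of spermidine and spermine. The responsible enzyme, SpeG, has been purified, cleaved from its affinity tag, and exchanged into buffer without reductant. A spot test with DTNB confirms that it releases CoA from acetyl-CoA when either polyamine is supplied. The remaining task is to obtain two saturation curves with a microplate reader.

Keep SpeG with its polyamine through every dilution, pre-incubate it at each test concentration, and add acetyl-CoA last. Polyamine also binds between the subunits, where it orders a loop and alters assembly, which may prime the enzyme. Diluting in plain buffer and adding enzyme last can understate catalytic efficiency roughly a thousandfold and make spermine curves sigmoidal.

1. Prepare 70 mM Bicine pH 8.0, 40 mM NaCl, and 0.01% Triton X-100. Omit albumin, which can be acetylated.
2. Dilute the enzyme to 100 µg/mL in this buffer with 4 mM of the test polyamine. Store aliquots at −80°C.
3. Make a 40× stock in buffer with 0.4 mM polyamine, initially targeting 1 nM final monomer for spermine or 2.5 nM for spermidine.
4. Dilute twentyfold into buffer containing twice each final polyamine concentration, extending to 1.5 mM final. Include the carryover of about 10 µM final.
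5. Pre-incubate 50 µL per well. No required duration is established, so extend it until rates stabilize.
6. Add 50 µL of 2 mM acetyl-CoA in 70 mM Bicine pH 8.0. Allow up to five minutes at 22°C, reducing time or enzyme to approach 10% consumption.
7. Add 100 µL of 6 M guanidine-HCl, followed by 100 µL of 0.4 mM DTNB with 1 mM EDTA, both in 100 mM Tris pH 8.0. Read at 405–412 nm against matched enzyme-free blanks and thiol standards.

Fit v = Vmax·Sⁿ/(Kⁿ + Sⁿ), where S is polyamine concentration and K is its half-saturating value, and compare with n fixed at 1. Spermidine may remain cooperative, but a sigmoidal spermine curve or millimolar K calls for a review of handling.

The mechanism is unproven, other assay conditions may contribute to the gain, and its size cannot be assumed across homologs. Assay primed and unprimed enzyme under otherwise identical conditions, and report the order of addition. Give the modeler both results, since the predominant state in cells is unknown.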